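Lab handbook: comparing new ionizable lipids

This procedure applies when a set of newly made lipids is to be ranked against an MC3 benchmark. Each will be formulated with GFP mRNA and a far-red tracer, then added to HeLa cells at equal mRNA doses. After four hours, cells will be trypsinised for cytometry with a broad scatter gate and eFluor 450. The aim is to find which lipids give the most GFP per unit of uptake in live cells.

1. Split every sample between eFluor 450 and propidium iodide (PI) with Annexin V. MC3 generates damaged cells that hold particles but show almost no GFP. PI/Annexin V marks them all, while eFluor 450, which conceivably penetrates less easily, misses about half. New lipids could do this to different degrees, distorting the ranking.

2. Stain unfixed cells in 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V (try 1:200) for 15–30 minutes at room temperature, protected from light. Add 400 µL of buffer and acquire unwashed. For overlapping colours, use parallel wells with unlabelled particles and non-fluorescent cargo.

3. Back-gate tracer-positive, GFP-negative "live" cells beside an untreated control. Damaged cells have lower forward scatter, which helps distinguish them from intact cells with poor delivery.

4. Tabulate frequency, uptake and GFP for each scatter population, since pooling makes damage resemble failed escape.

5. If either check reveals miscounted cells, rank initially on stain-negative, main-population cells. Advance lipids that combine strong expression with a small damaged fraction.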